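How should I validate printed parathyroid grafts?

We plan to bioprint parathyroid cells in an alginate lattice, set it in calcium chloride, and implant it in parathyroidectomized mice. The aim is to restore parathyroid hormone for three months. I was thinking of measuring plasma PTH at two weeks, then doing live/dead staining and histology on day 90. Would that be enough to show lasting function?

An early PTH value and a healthy-looking graft could lead you to claim steady secretion that you never measured. In some calcium-gelled, coated ovarian cell capsules in the rat omentum, estradiol declines from about day 40–60 although the capsules remain intact and mostly viable. Strontium gelling prevents that decline. Results with ovarian implants are mixed across labs, and for printed mouse parathyroid this is simply a reason to look.

Follow PTH and blood calcium through day 90, weekly if possible, staggering mice to respect blood volume limits. Include cell-free prints and parathyroid-intact controls, and examine recovered lattices for mineral.

If PTH falls over several weeks without a rise in blood calcium to explain it, test the gel as well as the cells. Otherwise identical strontium-gelled prints are worth trying, although they may not help here. You would need to develop the gelling conditions and check secretion in culture, because strontium activates the calcium-sensing receptor and could itself suppress PTH.

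For this first cohort, keep your calcium bath and add the serial bleeds.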